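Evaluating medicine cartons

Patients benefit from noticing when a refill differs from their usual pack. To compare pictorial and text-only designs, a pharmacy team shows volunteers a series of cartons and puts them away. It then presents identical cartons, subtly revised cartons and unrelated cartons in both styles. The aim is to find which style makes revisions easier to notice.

A yes/no question about having seen a carton cannot settle this. "No" comes both from volunteers who detect the revision and from those who never recall the earlier pack.

Have volunteers classify each carton as old, similar or new. Within each style, take each volunteer's proportion of revised cartons called similar and subtract the proportion of unrelated cartons called similar. Compare styles with a paired test. Keep "new" answers out of this score, because crediting them rewards a design for being forgotten and can reverse which style wins.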